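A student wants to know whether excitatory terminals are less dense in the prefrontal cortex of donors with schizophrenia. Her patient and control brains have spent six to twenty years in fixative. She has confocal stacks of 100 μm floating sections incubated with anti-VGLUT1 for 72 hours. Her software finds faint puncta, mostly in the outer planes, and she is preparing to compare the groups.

**Why is the usual calculation, puncta divided by stack volume, misleading?** It treats a poorly labeled interior as empty, so staining differences can masquerade as disease effects.

**What should she do first?** She should reduce autofluorescence in new sections with 18–24 hours of ultraviolet light, then apply fresh primary three times (1:200, 72 hours each, 4 °C), wash, and apply fresh secondary twice (two hours each). This often works without retrieval or clearing.

**When can she compare densities?** Support is mainly qualitative, so she must first confirm even labeling through depth, including in her oldest tissue.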